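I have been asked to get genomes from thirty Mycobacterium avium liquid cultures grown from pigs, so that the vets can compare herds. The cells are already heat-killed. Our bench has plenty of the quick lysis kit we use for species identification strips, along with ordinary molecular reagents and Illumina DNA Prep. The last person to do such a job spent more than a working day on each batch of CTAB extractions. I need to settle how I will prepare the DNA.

Our kit is GenoLyse, which is alkaline. My instinct is to rule it out, since alkali separates strands and tagmentation needs them paired. Yet with tuberculosis cultures, its precipitated, bead-cleaned DNA can sequence about as well as CTAB DNA, for reasons that remain unsettled. That evidence is thin and concerns another species, so I will pilot a few cultures both ways, including a sparse one.

I will wash the cells in saline, treat them with DNase, and lyse with the 95°C step extended to ten minutes. After ten minutes at 21,000 × g, I will combine 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. That sits for an hour at −20°C before a ten-minute spin at 4°C. I will rinse the pellet with 70% ethanol, dry it, dissolve it in 20 µL of water and clean it with 20 µL of AMPure XP.

Yield cannot be my test, because Xpert buffer gives plentiful extracts that fail. I will screen with a roughly 600 bp mycobacterial PCR, then let library concentration, fragment size, mapping and depth decide.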